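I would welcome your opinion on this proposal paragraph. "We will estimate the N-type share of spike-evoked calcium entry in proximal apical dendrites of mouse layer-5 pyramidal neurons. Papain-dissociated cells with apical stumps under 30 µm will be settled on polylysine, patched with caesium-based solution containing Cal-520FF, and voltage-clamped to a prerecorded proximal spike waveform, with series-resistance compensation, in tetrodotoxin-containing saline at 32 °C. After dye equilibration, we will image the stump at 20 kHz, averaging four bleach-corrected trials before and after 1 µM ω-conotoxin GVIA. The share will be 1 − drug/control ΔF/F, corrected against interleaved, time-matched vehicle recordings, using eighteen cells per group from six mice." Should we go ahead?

For the fluorescence ratio to measure a share of calcium entry, the indicator must respond almost linearly. Cal-520FF has a dissociation constant of roughly 10 µM, while a single spike probably raises average dendritic calcium by a few hundred nanomolar to 1 µM. Saturation should therefore be slight. The signal will be modest and individual frames noisy, but its amplitude can be estimated across tens of frames and four trials.

Voltage control would be doubtful in an intact dendrite. However, a stump 30 µm long and about 3 µm wide has roughly 6 MΩ of axial resistance and 3 pF of capacitance, giving a charging time of about 20 microseconds or less against a spike lasting around a millisecond. With caesium, tetrodotoxin and series-resistance compensation, it should follow the command adequately. Imposing the waveform also prevents the toxin from altering the spike itself, an effect on which findings vary between laboratories.

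Calcium arriving from the soma could contaminate so short a process. Taking a generous diffusion coefficient of roughly 100 µm² per second, dye-bound calcium spreads only about 1 µm in five milliseconds and needs seconds to traverse the stump. The rapid rise resolved at 20 kHz therefore reflects local entry, largely before extrusion matters.

At 1 µM, conotoxin GVIA is well above the concentration needed for N-type block and should act within a few minutes. Rundown and continued dye loading could distort the comparison over that interval, but prior equilibration and time-matched vehicle recordings address both. Papain and dissociation might alter the channel complement, although the proposal explicitly describes this preparation, and nothing stated suggests selective loss of N-type channels.

None of these risks appears large enough to require a change, so the work should go ahead as planned. Confidence is fairly high that it will give a sound estimate of the N-type share in the proximal stumps of these dissociated neurons.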